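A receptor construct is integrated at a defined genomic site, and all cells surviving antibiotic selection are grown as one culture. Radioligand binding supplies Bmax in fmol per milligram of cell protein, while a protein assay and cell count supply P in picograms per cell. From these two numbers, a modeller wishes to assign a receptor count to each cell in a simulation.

Bulk binding sums over cells, so it determines a mean and leaves the shape unknown. Avogadro's number and the unit conversions give M = 0.602 × Bmax × P.

Selection cannot supply the missing shape, because it tests only resistance. Depending on the receptor, survivors may be uniform or span undetectable to very high expression.

Therefore let a fraction f carry nothing, and let the rest have mean m and CV c. Conservation of receptors requires m = M/(1 − f). The second moment is (1 − f)m²(1 + c²), so the overall CV is √[(c² + f)/(1 − f)]. For lognormal expressers, matching moments gives σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Wrongly setting f to zero thus overcounts expressers and understates their receptor numbers.

Since M constrains neither f nor c, obtain both by single-cell staining against parental controls. Meanwhile, fix M and test f = 0, 0.25 and 0.5 with c between 0.35 and 1.5. These illustrative values cover narrow and broad cases. If they lead to different conclusions, measurement is required.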